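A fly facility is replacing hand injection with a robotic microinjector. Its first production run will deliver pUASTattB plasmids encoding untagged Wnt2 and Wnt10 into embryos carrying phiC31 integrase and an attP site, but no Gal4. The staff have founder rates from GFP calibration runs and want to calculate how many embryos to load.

Expected founders equal N × s × t, for N embryos, fraction s becoming fertile adults, and fraction t of those transmitting. Borrowing s from GFP assumes silent cargo. But the hsp70 promoter leaks, which probably explains why these Wnts can kill without Gal4. As s approaches zero, raising N achieves almost nothing, and cooling or dilution may not restore s. Therefore, protect s from the outset with an attB backbone whose UAS cassette is flanked by gypsy insulators. Evidence is limited and labs' outcomes vary, so measure s beside GFP before scaling up.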